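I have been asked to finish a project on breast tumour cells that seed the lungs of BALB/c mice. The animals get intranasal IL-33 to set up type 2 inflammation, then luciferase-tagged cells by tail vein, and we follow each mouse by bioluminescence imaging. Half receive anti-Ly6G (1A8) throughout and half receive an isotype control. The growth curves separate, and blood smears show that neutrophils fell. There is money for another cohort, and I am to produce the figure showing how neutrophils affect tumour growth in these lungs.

Before anything else, I need lung eosinophil counts from both groups, made without using Ly6G. IL-33 fills the lung with eosinophils, and in type 2 inflammation many of them can carry Ly6G and disappear under 1A8. The camera records tumour burden whichever cell was lost, and the fall in blood neutrophils cannot tell me what else left the lung.

I will gate eosinophils in lung digests as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter. Requiring them to be Ly6G-negative would throw away the very cells at risk. Injected antibody masks the epitope, so neutrophils need another definition too, such as CD11b-positive, Siglec-F-negative and Ly6C-intermediate. Cytospins of sorted cells will check both gates.

For eosinophils, neutrophils and CD4 T cells, I will use absolute numbers to calculate percent loss as 100 × (1 − treated count / isotype count). I also want Ly6G staining on eosinophils from IL-33-treated tumour bearers that never received 1A8, read against a fluorescence-minus-one control. Too little is known for me to borrow a frequency from another model or from naive mice.

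If eosinophils hold steady, the neutrophil interpretation is supported. If they drop, I need an anti-CCR3 group with its own isotype, so I will reserve mice now. That treatment must spare neutrophils and remove eosinophils at least as well as 1A8 does.

Should anti-CCR3 leave growth unchanged, I can argue for neutrophils. Should it shift the curves as 1A8 does, eosinophil loss could explain both results, and I would try 1A8 in eosinophil-deficient mice to look for a separate neutrophil role. Counts alone will not reveal whether eosinophils were depleted directly or needed neutrophils for recruitment.

For now, my legend will say that anti-Ly6G altered tumour growth, implicating Ly6G-expressing cells that may include both populations.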